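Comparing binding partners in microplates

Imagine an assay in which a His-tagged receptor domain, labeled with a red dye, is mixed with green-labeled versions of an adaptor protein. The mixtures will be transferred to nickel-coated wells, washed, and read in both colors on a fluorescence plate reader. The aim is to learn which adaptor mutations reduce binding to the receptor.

A green-to-red ratio looks like a convenient correction for uneven washing. It assumes, however, that the adaptor has no influence on how much receptor stays in the well.

That assumption fails in cobalt-bead pull-downs of His-YfdR. Wild-type DnaA increases the amount of YfdR retained, while the poorly binding F46A mutant does not. Wild type is then divided by a larger number, and some of the mutant's shortfall disappears. The effect has not been established for nickel plates or other pairs, but the following design is a sensible starting point.

Keep receptor input constant and match the adaptor doses. Give every variant and dose a companion well without receptor. Convert both colors to amounts using standards within the reader's linear range, then subtract the adaptor in the companion well from that in the test well. Also run receptor alone beside receptor with the top dose of each variant, ideally in three independent experiments.

Use the ratio if retained receptor is clearly the same throughout. Otherwise, compare the subtracted adaptor amounts and plot retained receptor separately.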